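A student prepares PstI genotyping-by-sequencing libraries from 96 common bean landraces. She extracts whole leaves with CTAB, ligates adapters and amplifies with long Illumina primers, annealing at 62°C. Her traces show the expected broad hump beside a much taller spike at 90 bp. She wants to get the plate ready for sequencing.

**Most people would first lower the primer concentration. Why might that disappoint?**

It assumes primer dimer, but size cannot establish origin. In these bean libraries, the spike is probably amplified from mitochondrial DNA, apparently through partial primer annealing. Such a product needs no adapters and competes with the library.

**What should she change?**

She should resuspend frozen, ground young leaf in 100 mM Tris-HCl (pH 8), 50 mM NaCl, 0.5% Triton X-100 and 1% beta-mercaptoethanol to release organelle DNA. After spinning at 200 g for 10 minutes, she extracts only the nuclear pellet. Using primers that anneal at 72°C, she runs 95°C for 2 minutes, about 24 cycles of 95°C and 72°C for 20 seconds each, and 72°C for 5 minutes. Once traces show suppression, she gel-selects 200 to 500 bp.

**How can she check the explanation?**

Mispriming is inferred, but the source is testable. She processes nuclear, chloroplast, mitochondrial, lambda and total DNA alongside water. A spike confined to mitochondrial and total DNA implicates mitochondria, whereas one in water or lambda implicates reagents.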